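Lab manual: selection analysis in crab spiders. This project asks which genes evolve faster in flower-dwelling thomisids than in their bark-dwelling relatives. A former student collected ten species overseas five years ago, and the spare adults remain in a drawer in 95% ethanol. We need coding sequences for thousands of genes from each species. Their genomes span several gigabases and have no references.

Those adults probably still contain usable RNA, so try it first. Recollecting costs seasons, capture limits your loci, and shotgun reads are largely noncoding.

1. Test a few specimens, including the oldest, and save vouchers and backups, because failure rates are unknown.
2. Blot each whole animal and pulverize it over liquid nitrogen. Use 900 µl of TRIzol and 8 µl of glycogen, which aids precipitation, scaling up for large bodies.
3. Rank extracts by Bioanalyzer Pico size distribution, because natural 28S cleavage skews integrity scores.
4. Prepare amplified, low-input cDNA, since RNA may be scarce. Sequence 500–700 bp Nextera XT libraries with 250 bp paired ends.
5. Rebuild transcripts from overlapping fragments with rnaSPAdes, cluster with CD-HIT at 90%, and predict coding regions.
6. Remove prey and microbial sequences, then assign arachnid OrthoDB orthologs with HaMStR (E-value below 1e-20), checking against OMA.
7. Examine fragmented BUSCOs and 3′ bias, because partial genes shorten alignments.

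Anticipate BUSCO recovery approaching 90% and a few thousand shared genes. Reserve DNA or fresh material for repeated failures.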